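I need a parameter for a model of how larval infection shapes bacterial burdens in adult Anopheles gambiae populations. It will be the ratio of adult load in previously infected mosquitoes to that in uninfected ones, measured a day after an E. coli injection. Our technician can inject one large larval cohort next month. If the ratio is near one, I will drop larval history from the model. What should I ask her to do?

Most people would first ask for heat-killed E. coli, so that no larval bacteria end up in the adult counts. In Anopheles gambiae that gives a ratio near one, and you would delete a real effect. Live larval infection lowers adult loads by roughly 60–80%, which means a ratio of around 0.2 to 0.4. Even undegradable microspheres lower them by about 60%, although a particle response is not the quantity in your model.

Ask her to inject live laboratory E. coli into the mesothorax of early fourth instars, using 69 nL of LB culture containing about 34,000 colony-forming units. She should also keep untreated and broth-injected groups, with heated cells as an optional comparison. All groups get live E. coli in the thorax as five-day-old adults and are sampled 24 hours afterwards.

Apply the parameter to load only, since these females do not survive E. coli infection meaningfully better. For each sex, use the broth group to check the effect of injection itself, then enter the live-to-untreated ratio in your model.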